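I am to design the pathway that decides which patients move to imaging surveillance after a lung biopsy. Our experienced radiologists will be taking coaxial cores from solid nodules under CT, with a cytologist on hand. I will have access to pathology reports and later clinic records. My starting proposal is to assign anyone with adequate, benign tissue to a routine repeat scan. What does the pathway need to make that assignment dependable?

Cores miss about a tenth of cancers, so my proposal would leave some untreated. A cell block from post-core aspirate, fixed in formalin, halves those misses, even catching some with benign-reading cores. I will have it reported separately and follow negatives to final diagnosis. If our cores rarely miss, or a separately reported extra core recovers as many cancers over far more than a hundred biopsies, cores will suffice. Otherwise the block stays. Meanwhile, I will require both, refer malignancy in either, and pursue suspicious nodules despite two negatives.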